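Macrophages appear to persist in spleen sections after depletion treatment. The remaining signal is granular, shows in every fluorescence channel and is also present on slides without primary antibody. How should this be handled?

This is almost certainly autofluorescence from lipofuscin and iron-associated pigment, which are abundant in red pulp and can outlast the macrophages that held them. Don't count it as surviving cells.

- Confirm it on a completely unstained section. If that is dark, suspect secondary binding and improve the blocking.
- Quench with TrueBlack, or 0.1% Sudan Black B in 70% ethanol for 10 to 20 minutes, treating all groups alike. Sudan Black can add far-red background.
- Image an empty channel to mask the granules, and count only nucleated cells with specific staining.

Check that untreated spleen still stains well after quenching. If pigment still interferes, use flow cytometry or F4/80 immunohistochemistry with a red chromogen, since brown haemosiderin resembles DAB.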